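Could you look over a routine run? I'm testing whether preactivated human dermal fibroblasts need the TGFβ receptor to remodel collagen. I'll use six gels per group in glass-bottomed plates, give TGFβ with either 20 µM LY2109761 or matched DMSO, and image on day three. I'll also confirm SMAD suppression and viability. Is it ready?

Not quite, because you're equating one drug treatment with loss of its target. Any neighboring process that the drug changes gets folded into that comparison. Mirin, for instance, is used to protect reversed DNA replication forks from digestion, but possibly makes more of them form too, inflating the apparent digestion.

Your drug can likewise generate the thing you're measuring, which here would make the receptor look dispensable. Although it curbs remodeling around 2 µM, at 20 µM it triggers remodeling through MEK–ERK with no TGFβ added, probably via another target. Both your checks would still pass.

Titrate against the collagen signal, from 0.25 to 20 µM, or at 2 and 5 µM if gels are scarce. Give each dose an inhibitor-only group, and compare those with vehicle alone before interpreting any leftover remodeling.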